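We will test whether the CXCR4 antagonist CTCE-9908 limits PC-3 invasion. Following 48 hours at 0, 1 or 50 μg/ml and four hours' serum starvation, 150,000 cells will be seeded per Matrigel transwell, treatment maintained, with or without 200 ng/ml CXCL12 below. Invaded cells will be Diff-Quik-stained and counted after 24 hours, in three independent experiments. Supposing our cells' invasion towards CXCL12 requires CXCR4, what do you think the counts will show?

The count beneath the filter reflects both the number of viable cells and their tendency to invade. Untreated PC-3 cells cross Matrigel to some extent without a chemokine, and 200 ng/ml CXCL12, about 25 nM, is a reasonable stimulus for additional invasion. On the stated assumption, CXCR4 blockade should remove that increment.

Three days of drug exposure could also lower counts by killing cells or slowing division. However, seeding 150,000 cells after pretreatment cancels earlier growth differences, provided viable cells are counted. Only the final 24 hours remain, during which starved cells divide little. Mimicking a halving of invasion would require extensive death or damage, which is unlikely for this peptide at these doses. General toxicity would also depress counts without CXCL12, so the design would reveal it.

Potency matters more for the shape of the result. With a molecular mass near 2 kDa, the doses are roughly 0.5 and 25 µM. CTCE-9908 is a fairly weak competitive antagonist, so the lower dose may compete poorly with CXCL12, whereas the higher dose supplies about a thousandfold molar excess.

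The likeliest result is that CXCL12 raises counts in untreated wells, 1 µg/ml has little or partial effect, and 50 µg/ml brings counts down towards the unstimulated baseline. Wells without CXCL12 should change little, and invasion should not fall to zero. A shrinking difference between wells with and without CXCL12 would support inhibition of CXCR4-directed invasion.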